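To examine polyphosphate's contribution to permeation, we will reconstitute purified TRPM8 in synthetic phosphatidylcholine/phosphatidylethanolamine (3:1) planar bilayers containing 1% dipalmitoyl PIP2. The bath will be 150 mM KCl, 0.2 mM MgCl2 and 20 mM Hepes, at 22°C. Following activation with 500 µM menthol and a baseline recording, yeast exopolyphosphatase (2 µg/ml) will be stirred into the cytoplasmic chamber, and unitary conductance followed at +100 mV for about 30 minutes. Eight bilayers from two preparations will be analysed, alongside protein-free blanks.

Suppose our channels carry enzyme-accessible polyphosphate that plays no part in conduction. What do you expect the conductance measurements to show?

Your readout is the height of the current step between closed and open levels, divided by the driving force. It responds to the pore and the ions available to pass through it. How often the channel opens, and how many channels remain active, are separate quantities.

That distinction matters for the most obvious worry, which is that a purified channel could deteriorate over half an hour and mimic an enzyme effect. Rundown usually appears as rarer openings or abrupt disappearance, while a deteriorating bilayer gives leak and noise. These reduce the usable recording without shrinking the remaining steps. To mislead you, ageing would have to produce sustained, smaller openings across most of eight bilayers and both preparations. That is unlikely at 22°C with menthol and PIP2 continuously present. Protein-free blanks cannot test it, so a vehicle-only channel recording would be the appropriate comparison if you did see a decline.

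The enzyme addition could also alter something besides polyphosphate. However, exopolyphosphatase cleaves phosphoanhydride chains and should leave the phosphate monoesters of PIP2 alone. At 2 µg/ml it is roughly 40 nM, and the phosphate released from so few channels is negligible beside 150 mM KCl and 20 mM Hepes. A small volume of enzyme stock would barely change the bath, and your blanks would reveal any leak it caused. Even if gating changed, openings would have to become too brief for your filter before their amplitude appeared to fall, which you can avoid by measuring only fully resolved events.

I expect unitary conductance to stay at its baseline value, within measurement scatter, throughout the 30 minutes, with no channel-like events in the blanks. The enzyme can digest the accessible polyphosphate, but if that polymer contributes nothing to conduction, the steps at +100 mV will remain the same height, even if some channels open less often or fall silent.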